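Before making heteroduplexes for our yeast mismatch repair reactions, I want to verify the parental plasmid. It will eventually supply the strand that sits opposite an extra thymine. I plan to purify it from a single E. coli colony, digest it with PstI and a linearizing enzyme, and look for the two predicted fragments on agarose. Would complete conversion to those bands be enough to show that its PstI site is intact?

The DNA in this digest is the cloned parent, so its two strands are fully paired. Misleading PstI cleavage becomes a concern once you make the heteroduplex, where an unrepaired extra-thymine site can break if the insertion-bearing strand has a nick close by. Your plasmid has no mispair, and cutting means just what it normally does. Run the double digest beside a sample given only the linearizing enzyme, and check the sizes against a ladder. Take complete conversion to the predicted fragments as an intact site, and proceed with substrate construction.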